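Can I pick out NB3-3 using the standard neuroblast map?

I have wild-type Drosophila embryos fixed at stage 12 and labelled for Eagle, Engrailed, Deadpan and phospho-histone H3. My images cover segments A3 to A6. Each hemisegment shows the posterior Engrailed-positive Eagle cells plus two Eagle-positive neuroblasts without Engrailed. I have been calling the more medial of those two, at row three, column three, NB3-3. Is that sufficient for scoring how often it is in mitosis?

Yes, the map is adequate for these images, because they cover A3 to A6 in wild-type embryos.

Position becomes misleading in the thorax. At stage 12, a thoracic hemisegment has five Eagle-positive neuroblasts, and the additional Msh-positive cell, proposed to be NB3-4, takes row three, column three. There you need Msh staining to recognise NB3-3 as the negative cell just lateral to it. The additional cell also appears in A1 when Ubx is lost, and through most of the abdomen when both Ubx and abd-A are lost.

Your segments have the classical set of NB2-4, NB3-3, NB7-3 and the NB6-4 glioblast. Once Engrailed has removed the last two, only two candidates remain, just as you observe. The medial one is NB3-3 and the anterolateral one is NB2-4, so you have no need to restain.

Keep your assignments and score each NB3-3 for phospho-histone H3. Divide the positive cells by the total scored in each embryo, then summarise those fractions with embryos as your replicates.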